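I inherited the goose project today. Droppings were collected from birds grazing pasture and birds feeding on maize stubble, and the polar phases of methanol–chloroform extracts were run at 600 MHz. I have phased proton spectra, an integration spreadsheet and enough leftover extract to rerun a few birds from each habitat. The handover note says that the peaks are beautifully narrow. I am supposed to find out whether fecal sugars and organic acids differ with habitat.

Narrow peaks don't tell me what lies underneath them. These extracts can keep a broad hump that differs among birds, and the spreadsheet would count it as metabolite. If it supplies a fifth of an integral, I am 25% too high.

I'll overlay 1–5 ppm on a common scale first. If the valleys diverge, I need to remove the hump. I can't filter everything, so my leftovers will become references, spun through 3 kDa membranes rinsed ten times (14,000 × g, 30 minutes, 4 °C).

For the original spectra, I'll take away from each point the lowest value within W Hz on either side, then take away the mean of the result's empty first sixteenth. I can start at 175 Hz, but that is a rat setting at 700 MHz and may not suit geese. Too small a width eats peaks, and too large a width leaves hump. Whichever best reproduces my reference baselines goes on both habitats, with the water region omitted.

I'll believe a habitat effect if nearby widths and the filtrates agree. Flatter baselines don't prove accuracy, so the important sugars also get standard additions.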